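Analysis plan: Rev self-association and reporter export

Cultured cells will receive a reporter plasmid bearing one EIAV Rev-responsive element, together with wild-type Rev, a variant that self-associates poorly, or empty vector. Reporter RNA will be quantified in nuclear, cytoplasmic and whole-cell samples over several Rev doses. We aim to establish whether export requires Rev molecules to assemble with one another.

The variant will be L95D carrying a C-terminal SV40 nuclear localization signal. Unfused L95D is excluded because it mislocalizes and fails whether or not a transcript needs multimerization. We will first verify nuclear staining, weak self-association, activity on a short control and impairment on a long one.

Cytoplasmic RNA will be compared with wild type at each dose. Since the fusion restores localization incompletely, only deficits clearly exceeding the short control's will support dependence. Borderline cases will be retested with the milder, normally localized E109K. Conclusions will cover this transcript alone, as longer RNAs tend to be more dependent.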